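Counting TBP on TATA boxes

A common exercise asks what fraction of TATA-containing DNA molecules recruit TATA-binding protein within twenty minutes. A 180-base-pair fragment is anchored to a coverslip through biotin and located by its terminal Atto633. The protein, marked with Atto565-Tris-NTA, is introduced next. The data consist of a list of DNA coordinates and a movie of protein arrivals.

The locating dye may itself capture the protein's label, mimicking recruitment precisely where the DNA lies. Background measured elsewhere misses this, and bleaching leaves dye remnants in place. Therefore, build a unique restriction site about six bases from the labeled primer's 5′ end. After mapping, cleave off the dye, wash, and reject any spots still visible. Then add protein and count arrivals at the recorded coordinates. Support for this dye interaction is only qualitative, so gauge it by exposing cut and uncut TATA-mutant DNA to labeled protein and to label alone.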